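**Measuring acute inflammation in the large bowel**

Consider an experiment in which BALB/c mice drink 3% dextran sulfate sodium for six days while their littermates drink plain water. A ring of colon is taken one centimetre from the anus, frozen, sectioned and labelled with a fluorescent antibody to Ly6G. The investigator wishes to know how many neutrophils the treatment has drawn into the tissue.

At this site, Ly6G alone cannot identify a neutrophil. Healthy distal colonocytes make both its RNA and its protein, although proximal epithelium largely does not. Their numbers change with injury, so they cannot be subtracted as a constant background.

Label sections for an independent marker, such as neutrophil elastase, alongside EpCAM and DAPI. Set aside the EpCAM-positive epithelium, and count the remaining cells that contain elastase. The accuracy of this approach has not been formally measured, so check that the littermates given water yield almost no neutrophils.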